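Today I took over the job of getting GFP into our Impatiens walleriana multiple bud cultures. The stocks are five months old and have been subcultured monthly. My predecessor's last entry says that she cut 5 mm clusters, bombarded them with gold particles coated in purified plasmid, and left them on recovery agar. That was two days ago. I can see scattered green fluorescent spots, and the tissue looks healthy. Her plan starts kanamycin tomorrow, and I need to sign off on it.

Starting selection on day three in this tissue makes me pause. When these clusters are inoculated with Agrobacterium, stopping co-culture that early yields few transformants or none. In that case I would allow six or seven days, using scarcely moistened filter paper to keep bacterial growth down.

But this DNA went in on gold. Delivery was over when the gun fired, and there are no bacteria on the plates that could transfer more if I waited. Nor is there any overgrowth for dry paper to prevent. The present interval just lets the cells recover and begin expressing the resistance gene, and a few days is ordinary for that.

I will approve her plan. Tomorrow the clusters go onto bud multiplication medium with kanamycin, alongside some unbombarded ones to confirm that selection works. I have no need for carbenicillin. Many of today's spots will be transient, so I will follow the sectors that keep fluorescing as they grow and confirm integration in any rooted plants before calling them stable lines.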